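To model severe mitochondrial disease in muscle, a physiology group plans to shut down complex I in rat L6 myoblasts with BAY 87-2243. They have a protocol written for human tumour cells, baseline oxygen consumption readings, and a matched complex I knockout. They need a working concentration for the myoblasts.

Use the lowest concentration that abolishes uncoupled respiration in the myoblasts themselves. Drug entry and binding vary between models, so a borrowed dose may fall short tenfold or more.

Oxygen consumption with optimised FCCP equals respiratory capacity plus background, whereas rotenone with antimycin leaves only background. Their difference therefore measures capacity. Titrate until the treated difference divided by the vehicle difference approaches zero.

Knockouts have no complex I activity to lose, so any drug-induced slowing over 72 hours with pyruvate and uridine is off-target. Let that test decide specificity, even when the concentration seems large.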